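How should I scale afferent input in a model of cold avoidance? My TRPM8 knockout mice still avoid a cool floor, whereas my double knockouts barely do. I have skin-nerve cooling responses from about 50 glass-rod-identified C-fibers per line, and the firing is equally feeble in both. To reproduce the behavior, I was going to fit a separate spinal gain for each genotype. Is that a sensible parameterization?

Check the input before fitting gains. Fifty units can miss a class comprising about 6% of fibers (3/n), mechanosensitive or not. If rare, strong responders persist in only one line, your model will assign a peripheral difference to the spinal cord.

In every genotype, hold the skin at 33–35°C and pass ice just above the corium without touching, screening at least 100 filaments per knockout. Characterize hits with controlled cooling and model them separately. Take prevalence only from the rod sample, since ice favors vigorous units, and treat the rare class's weight as uncertain.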